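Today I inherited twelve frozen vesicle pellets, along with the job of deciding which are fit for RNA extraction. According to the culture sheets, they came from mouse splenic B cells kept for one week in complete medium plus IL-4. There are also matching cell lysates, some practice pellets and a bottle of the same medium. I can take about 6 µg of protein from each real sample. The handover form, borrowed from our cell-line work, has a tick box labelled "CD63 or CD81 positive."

I get one attempt per pellet, so the marker has to suit these cultures. The sheets list no lipopolysaccharide (LPS). B-cell vesicles blot strongly for CD81 after LPS, and for CD63 after LPS plus IL-4, but with just IL-4 only CD9 is dependable. I could leave twelve boxes unticked with vesicles in every tube. I will change the form to CD9.

My 6 µg is below the usual 10 µg, and the marker evidence is only qualitative. I will therefore dilute a practice pellet to find the lowest load that shows CD9. I also need to spin down some of that medium, in case its serum gives a band.

If 6 µg works, I will run the samples unreduced alongside lysate and medium, stain with Ponceau and cut at 50 kDa. The lower strip gets anti-CD9 and the upper gets anti-calnexin. A tick will mean clear CD9 above medium, with calnexin seen only in lysate. If CD9 is blank, I will check a known positive before writing off that pellet.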